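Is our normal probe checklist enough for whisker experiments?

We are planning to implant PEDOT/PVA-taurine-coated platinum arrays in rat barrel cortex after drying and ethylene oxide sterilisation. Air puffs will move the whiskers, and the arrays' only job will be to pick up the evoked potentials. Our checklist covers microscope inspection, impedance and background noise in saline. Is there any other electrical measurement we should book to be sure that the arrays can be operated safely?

Go ahead with the checklist you have. Look for cracked or lifting coating, measure each wetted site's impedance in buffered saline, and take a short noise trace through the headstage you will use in the experiment. Exclude open, shorted or noisy channels by your normal criteria.

The extra measurement that people sometimes need with this coating is a new charge injection limit. That limit drops after drying and ethylene oxide sterilisation, even though charge storage capacity looks the same at first. Anyone who chose pulse amplitudes from the freshly coated value could therefore drive the electrodes too hard. They should take their baseline after sterilisation and a 24-hour saline soak.

In your design, the stimulus is a puff of air and the electrodes only listen. The injection limit describes how much charge a site can pass in a pulse before it polarises too far, and you will never send a pulse through one. A lower limit creates no hazard for you, so skip the pulse testing and implant the arrays that pass your three checks.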